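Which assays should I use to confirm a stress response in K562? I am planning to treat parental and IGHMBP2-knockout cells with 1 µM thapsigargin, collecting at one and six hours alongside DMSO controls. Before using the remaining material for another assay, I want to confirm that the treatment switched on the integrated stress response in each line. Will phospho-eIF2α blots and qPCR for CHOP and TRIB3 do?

Yes, they will. Those markers fall short when you compare resting IGHMBP2-knockout K562 cells with their parent. There, ATF4 translation readouts are slightly elevated while phospho-eIF2α and target transcripts show no detectable rise, so you would want a two-color ATF4 flow reporter before excluding mild signaling. You are asking about a few hours of 1 µM thapsigargin, a strong, acute stress that blots and qPCR handle well.

1. Seed both lines at the same density in fresh medium, and match the DMSO concentration across wells. Prepare a vehicle control for each line at each collection time.
2. At harvest, divide each sample for protein and RNA. Work quickly, and lyse the protein portion on ice with protease and phosphatase inhibitors.
3. Blot equal amounts of protein for phospho-eIF2α and total eIF2α, keeping exposures in the linear range. Divide the phosphorylated signal by the total, then by the same quantity in that line's vehicle control.
4. Lean on the one-hour sample for phosphorylation. Feedback through GADD34 can reduce it later, even while downstream genes remain induced.
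5. Use the six-hour RNA for CHOP and TRIB3, with reference genes that hold steady under treatment. Subtract reference Ct from target Ct, subtract the corresponding vehicle value to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt), provided the primers amplify efficiently.
6. Repeat with independent cultures on three days, and plot each replicate.

The comparison that matters most is treated against vehicle within each line, since that tells you whether the drug worked in those cells. If neither line responds, check the thapsigargin stock and repeat the treatment. When early phosphorylation and later transcripts both rise clearly, count the response as confirmed and proceed with your next assay.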